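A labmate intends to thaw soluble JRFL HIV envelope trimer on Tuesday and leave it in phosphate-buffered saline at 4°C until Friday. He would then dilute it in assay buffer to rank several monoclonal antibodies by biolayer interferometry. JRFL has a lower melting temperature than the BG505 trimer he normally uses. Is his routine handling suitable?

The tube contains only protein and cold saline. JRFL does decline fairly quickly at 37°C when mixed with the adjuvants Adjuplex or ISCOMATRIX, and those mixtures call for glutaraldehyde cross-linking, followed by antibody and native-gel checks. His sample never meets an adjuvant. Despite its lower melting temperature, JRFL keeps for a week in phosphate-buffered saline at 4°C, and he needs only three days. Cross-linking could also distort his ranking by reducing binding at some sites. He should refrigerate the untreated trimer and run Friday's assay as planned.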